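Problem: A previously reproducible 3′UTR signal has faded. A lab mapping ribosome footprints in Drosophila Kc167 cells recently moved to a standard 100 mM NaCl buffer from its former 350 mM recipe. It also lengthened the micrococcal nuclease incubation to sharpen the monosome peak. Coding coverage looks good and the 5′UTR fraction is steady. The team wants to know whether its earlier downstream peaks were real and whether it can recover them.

Explanation: Both changes favor loss of 3′UTR footprints. Milder salt might seem more protective, but the main threat to these fragments is digestion. They persist at 350 mM, possibly because the nuclease is slower there, and can vanish while coding and 5′UTR signals look normal. Their disappearance does not show that the earlier peaks were spurious.

Action: Restore high salt and a mild digest. A starting point is about 100 units for 40–60 minutes at room temperature in 350 mM KCl with 5 mM each of magnesium and calcium. Alongside it, run a range of doses at both salt levels from a single lysate. Track 3′UTR reads over total mRNA reads, and gauge digestion from gradient traces, fragment sizes and the 18S rRNA fraction. Choose a dose that releases monosomes and retains the peaks.

Limits: Experience across labs is inconsistent, so rely on that side-by-side test, particularly if you collect monosomes from gradients. Recovered peaks do not establish translation. Test their origin with tagged ribosome purification, motif searches and foreign RNA added before digestion.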